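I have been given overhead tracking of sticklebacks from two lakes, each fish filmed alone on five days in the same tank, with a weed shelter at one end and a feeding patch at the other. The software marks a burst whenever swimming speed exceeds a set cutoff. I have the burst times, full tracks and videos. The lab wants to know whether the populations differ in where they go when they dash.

I could list the zones each burst touches, but a fish accelerates before it passes the cutoff and glides after dropping below it. A dash from food to shelter might register only at the shelter. Two populations making identical trips could then look different just because they reach top speed in different places. I need the track around each burst.

1. I will merge fragments of one movement, trying gaps under 0.8 s, and take counts, speeds and durations from these bursts before adding anything.
2. I will extract positions from 1 s before onset to 1 s after offset, coloring the lead-in, burst and glide differently. One second is only a starting value, so I will check when burst-aligned speed returns to baseline and confirm that on video.
3. I will label each event as shelter, feeder, both or neither, once from the burst and again from the longer track. This matters most, because shelter labels that turn into "both" are journeys I would have missed.
4. For each set of labels, I will fit a multilevel multinomial model: log[P(category)/P(neither)] = population × day + fish-specific intercept and day slope. I will compare predicted probabilities, since coefficients can mislead if "neither" is rare in one population.
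5. I will repeat with half and double the margin. Any longer track touches more zones, so I also need equally long burst-free stretches matched for fish, session phase and starting zone. Windows that run into another burst get flagged.
6. Before calling anything a retreat to cover, I will check that the feeder visit came first.

There is no established figure for how many trips burst-only labels miss, so I will report both versions. One says where the fish swim fast, and the other answers the question about their routes.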